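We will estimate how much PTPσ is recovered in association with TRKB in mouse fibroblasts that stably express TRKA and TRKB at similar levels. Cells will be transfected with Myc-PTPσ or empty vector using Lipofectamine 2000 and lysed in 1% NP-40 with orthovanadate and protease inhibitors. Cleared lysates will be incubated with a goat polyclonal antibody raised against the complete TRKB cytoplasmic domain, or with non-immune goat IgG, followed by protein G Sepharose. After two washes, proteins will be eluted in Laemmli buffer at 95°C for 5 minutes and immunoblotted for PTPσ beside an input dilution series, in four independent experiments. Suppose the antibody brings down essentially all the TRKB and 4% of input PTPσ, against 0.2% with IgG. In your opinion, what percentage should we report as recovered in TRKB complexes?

Subtracting the IgG background from 4% gives us 3.8%, and complete TRKB recovery means we need no correction for capture efficiency. But assigning that PTPσ to TRKB requires that the antibody captures no other receptor carrying it.

Our immunogen includes the whole kinase domain, which is roughly three-quarters identical between TRKB and TRKA. A polyclonal raised against it is therefore likely to recognize both. TRKA is equally abundant here and can also associate with PTPσ, so its contribution could be large. With similar capture and association, it would supply about half our signal, and with stronger association it could supply most. Non-immune IgG cannot reveal this, and neither can empty vector or complete TRKB depletion.

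So we cannot yet report a TRKB-specific percentage. We can report 3.8% of input recovered above background with this antibody, which is an upper limit on recovery through TRKB. To get the number we want, we should repeat the precipitation with a TRKB-selective ectodomain antibody, blot the precipitate for TRKA, and confirm that cells expressing only TRKA give background PTPσ recovery.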